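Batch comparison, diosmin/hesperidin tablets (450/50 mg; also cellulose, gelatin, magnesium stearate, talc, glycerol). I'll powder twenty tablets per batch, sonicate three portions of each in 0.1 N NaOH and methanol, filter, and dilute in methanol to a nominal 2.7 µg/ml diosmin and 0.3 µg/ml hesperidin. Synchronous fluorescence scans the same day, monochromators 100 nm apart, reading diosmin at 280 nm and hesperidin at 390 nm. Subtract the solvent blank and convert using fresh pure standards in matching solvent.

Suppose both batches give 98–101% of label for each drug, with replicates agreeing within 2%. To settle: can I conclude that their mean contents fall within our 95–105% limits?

Let's start with what the detector sees, which is any light emerging 100 nm from the excitation wavelength. The solvent blank removes the solvent's share, so we need to consider what else the tablet brings.

Could the excipients add or hide signal? Taking 450 mg of diosmin to 2.7 µg/ml is equivalent to dissolving one tablet in about 170 litres. If we allow roughly 100–200 mg of excipients, we get only about 1 µg/ml even if everything dissolves. In fact, cellulose, talc and most of the stearate stay on the filter, and the wide wavelength offset rejects most remaining scatter. Glycerol doesn't fluoresce, while gelatin has essentially no tryptophan and dissolves poorly in methanol. We would need a bias of about 3% or more to threaten the conclusion, and these traces are very unlikely to supply that by emission, absorption or quenching.

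Could one drug be read as the other? With diosmin in ninefold excess, a response in the hesperidin channel just 1% as strong as hesperidin's own would add 9% to that result. But if we imagine tablets with no hesperidin, diosmin would have to mimic almost exactly the labelled amount. Smaller overlap would push correctly made tablets above label, so 98–101% would require an offsetting shortfall in both batches. That is possible but unlikely, particularly with readings 110 nm apart. We can check it from the scan of our pure diosmin standard at 390 nm.

So yes, we can reasonably conclude that the mean contents of both drugs in both batches lie within 95–105%. The twenty-tablet composites represent the batch means, the separately extracted portions agree, and the results sit at least three percentage points inside the limits.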